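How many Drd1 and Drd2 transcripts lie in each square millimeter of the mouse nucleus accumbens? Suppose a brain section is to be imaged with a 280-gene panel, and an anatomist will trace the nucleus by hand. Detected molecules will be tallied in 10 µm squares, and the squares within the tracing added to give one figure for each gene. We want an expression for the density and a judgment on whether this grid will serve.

Begin with what the instrument records, which is a gene identity and a position (x, y) for each molecule.

1. A grid of width w assigns each molecule to the square indexed by floor(x/w) and floor(y/w). Let n(g, b) be the count of gene g in square b. Every molecule belongs to exactly one square.

2. Let S be the set of squares whose centers fall within the tracing, including empty squares. The regional total is T(g) = Σ n(g, b), summed over all b in S.

3. If S contains M squares, its area is Mw², and the density is D(g) = T(g)/(Mw²). With w = 0.01 mm, this becomes D(g) = 10,000 × T(g)/M transcripts per square millimeter.

4. Now divide any interior square into smaller ones. Their counts add to the original count, and their areas add to the original area. The interior's contribution is therefore independent of width, however few molecules each square holds.

5. Only squares crossed by the tracing can misassign molecules. For a smooth outline of perimeter P, there are on the order of P/w such squares, each with area w². The area at risk thus scales as Pw, and a 10 µm grid has about a quarter as much of it as a 40 µm grid.

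A case for wider squares arises when independent component analysis is used to find signatures from variation among them. On targeted mouse brain data with a few hundred genes, cell-sized squares can give many components dominated by one gene, and 40 µm is the place to start. Here, step 2 collapses all the squares into a sum, and no components are estimated.

The only effect of width is at the boundary, where finer is better. Use the 10 µm squares and report D(g) for Drd1 and Drd2.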